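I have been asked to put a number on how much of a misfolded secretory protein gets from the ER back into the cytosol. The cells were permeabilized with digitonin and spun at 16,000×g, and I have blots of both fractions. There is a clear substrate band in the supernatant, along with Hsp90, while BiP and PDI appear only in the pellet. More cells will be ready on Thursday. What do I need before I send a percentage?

My first thought is to divide supernatant by total. But what else survives that spin? Small transport vesicles do, and their cargo has never crossed a membrane. BiP and PDI mostly stay in the ER, so they would miss those carriers. My band is therefore only an upper bound on the free protein extracted. The excess could be slight or the whole signal. The evidence is qualitative and from one cell line, so I must measure it here.

On Thursday I will save the first pellet and some supernatant, then spin the remainder at 100,000×g for 30 minutes at 4°C. The final supernatant should keep Hsp90 and lack BiP, PDI and the vesicle marker ERGIC-53.

I will also give both supernatants 0.3 mg/ml trypsin for an hour at 4°C, with and without Triton X-100. Free substrate should vanish either way, and enclosed substrate only with detergent.

After correcting for cell equivalents, I will report final supernatant / (final supernatant + both pellets). Before calling it retrotranslocation, I need evidence of ER entry, such as signal peptide cleavage.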